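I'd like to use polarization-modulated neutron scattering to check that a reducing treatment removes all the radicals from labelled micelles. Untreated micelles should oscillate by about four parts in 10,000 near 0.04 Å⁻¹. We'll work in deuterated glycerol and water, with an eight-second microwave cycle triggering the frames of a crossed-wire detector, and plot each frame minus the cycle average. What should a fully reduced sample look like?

It depends on whether your apparatus reads zero when the sample does nothing. You are looking for a very small periodic change with equipment that is itself driven periodically. In any such measurement, the equipment's own repeating error stays in the record, since it is neither random enough to average out nor steady enough to leave with the baseline.

Removing the radicals stops the micelles' response, but the detector goes on framing as before. A fully reduced sample may therefore still oscillate, especially toward low Q, and you would blame a treatment that had worked. A partly reduced one could even look flat, if the two contributions happened to cancel.

Crossed-wire detectors can carry a frame-locked modulation, probably originating in the readout. A size of about 7 × 10⁻⁴ per pixel, with a different phase in successive rows, is known on one instrument, though I can't predict yours. Stray direct beam then seems to show a transmission change, and its modulation runs along the wires into the scattering data.

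What you should expect is a match to the solvent. Trim the leakage, then measure matched solvent with comparable statistics and the very same cycle, trigger, frames, geometry and beamstop. Don't normalize frames to a beam spot. Scale the runs alike, take each cycle mean away, and subtract the solvent's residual oscillation from the micelles'. Provided that the detector behaves identically in both runs, complete reduction should leave zero within error.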